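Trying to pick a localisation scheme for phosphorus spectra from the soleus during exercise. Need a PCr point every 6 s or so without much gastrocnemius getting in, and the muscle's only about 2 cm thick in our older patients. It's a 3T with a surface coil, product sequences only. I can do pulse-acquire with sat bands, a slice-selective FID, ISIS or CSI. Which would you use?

I'd use the slice-selective FID, with a slab about 15 mm thick placed in the soleus, roughly parallel to the coil. It localises in a single shot, so it tolerates movement and meets your time resolution. ISIS needs eight shots per voxel and suffers subtraction errors as the muscle moves and PCr changes. Conventional CSI is too slow, and sat bands leave residual signal from the gastrocnemius, right where the coil is most sensitive.

Start with a TR of 2 s, three averages per point and about 45 degrees at the soleus, calibrated for that depth. Save every FID separately so you can discard bad ones or rebin later. Put the transmit frequency on PCr so its slab lies where you planned, and check that chemical shift moves the Pi slab deeper rather than into the gastrocnemius. Shim locally, and collect a fully relaxed resting spectrum, with a TR of 25 to 30 s, plus a minute or two of baseline.

The main weakness is that the slab is only limited sideways by the coil, so it can catch gastrocnemius curving around the edges. Plan on axial images, leave 3 to 5 mm of margin, and position the coil where the gastrocnemius thins out, below its belly. Strap the leg, and trigger acquisition in the relaxed phase of a contraction every 2 s.

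Have patients exercise with the knee bent to about 90 degrees, or as far as the bore allows, because this shifts the work towards the soleus. Remember that resting gastrocnemius in the slab will still dilute the apparent depletion. A split Pi peak during exercise is a warning of mixed tissue, and a resting CSI in your pilots will show where the signal comes from.

If the signal is too weak, bin to 12 s before thickening the slab. If it is still inadequate, fall back on pulse-acquire with a sat band and bent knee, reported as soleus-weighted.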